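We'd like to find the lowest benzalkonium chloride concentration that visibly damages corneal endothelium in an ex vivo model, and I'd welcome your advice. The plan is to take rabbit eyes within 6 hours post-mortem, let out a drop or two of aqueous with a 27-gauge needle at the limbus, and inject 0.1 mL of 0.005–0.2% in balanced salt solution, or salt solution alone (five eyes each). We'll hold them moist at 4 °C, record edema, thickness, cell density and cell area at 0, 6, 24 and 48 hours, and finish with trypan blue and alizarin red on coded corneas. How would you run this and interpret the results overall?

The first consideration is whether the injection itself could obscure the damage. Needle contact, chamber collapse or a pressure spike can injure endothelium, but a careful limbal entry usually leaves only a local track. It would take widespread central cell loss to mask detergent injury, which is unlikely with balanced salt solution, and the control eyes undergo the same procedure. Slow injection parallel to the iris and exclusion of the entry zone from scoring should suffice.

Cold storage also matters. At 4 °C the endothelial pump is largely inactive, so control corneas will thicken and specular images may deteriorate. However, endothelium generally remains viable for about 48 hours in a moist chamber, and benzalkonium chloride disrupts membranes without needing metabolism. Background swelling could hide a subtle functional effect, but should not conceal trypan-positive nuclei or a disrupted alizarin mosaic.

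Finally, the injected concentration exceeds the concentration at the cells. With roughly 0.2 mL of aqueous remaining, dilution is about threefold, while the absence of aqueous turnover prolongs exposure. This affects how the threshold is reported, but should preserve the ordering of doses.

The plan can therefore run essentially as written. Use roughly twofold concentration steps, standardize the volume withdrawn, note leakage, and balance post-mortem times across groups. Compare thickness changes with controls at each time point, record unreadable specular images as missing, and make the stained or denuded area in fixed central fields the primary endpoint. Controls should show some swelling with a largely intact mosaic, while increasing doses should produce more edema, staining and cell loss. The threshold is the lowest concentration with damage clearly above controls and confirmed at higher doses. If 0.005% already causes damage, extend the series downward. Report both injected and estimated chamber concentrations, as a threshold for visible injury over 48 hours in cold rabbit eyes, which does not establish a safe clinical level.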